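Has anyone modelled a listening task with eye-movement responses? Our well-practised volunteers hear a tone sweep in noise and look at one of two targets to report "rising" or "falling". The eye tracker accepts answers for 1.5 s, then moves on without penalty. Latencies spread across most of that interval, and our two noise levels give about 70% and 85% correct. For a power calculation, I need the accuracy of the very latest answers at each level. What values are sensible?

Answers given just before a familiar cutoff can rest on almost no evidence, because people relax their standard as time drains away, penalty or not. So use about 50% for both noise levels. Let accuracy decline gradually from an early peak, further in the quieter condition, and leave hardly any trials unanswered. Assuming a constant standard would give you an overly optimistic plateau.

Support comes from visual motion tasks and is inconsistent across laboratories. Before fixing your sample size, count pilot omissions and see where fitted accuracy lands at 1.5 s.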